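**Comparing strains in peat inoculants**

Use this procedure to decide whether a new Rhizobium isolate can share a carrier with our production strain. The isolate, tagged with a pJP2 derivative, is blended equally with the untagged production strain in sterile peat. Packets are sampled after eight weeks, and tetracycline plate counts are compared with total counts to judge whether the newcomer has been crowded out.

1. Prepare antibiotic-free packets of each tagged isolate alone. Some wild Rhizobium isolates readily lose pJP2 despite its RK2 par genes, and then vanish from selective counts while still alive.
2. At eight weeks, plate these nonselectively and patch at least 100 colonies onto tetracycline. This measures retention in peat, which broth may not predict.
3. Unless retention is near 100%, fingerprint sensitive colonies from the blended packets. Sensitivity alone cannot reveal which strain they are.
4. Include the newcomer's plasmid-free cells in its count before judging it, or you may reject a good competitor.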